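How much does a negative result exclude? One test for papillomavirus insertion into human chromosomes checks whether a short segment of the virus has been interrupted. Because the viral circle can open at many other points, a normal result means only that no break was detected in that segment.

Scabies microscopy has a similar limit. A reader listing intact mites, eggs and faecal pellets can pass over a slide containing only mite pieces and scraps of shell. In each case the evidence comes in several forms, and a test for some is mistaken for a test for all.

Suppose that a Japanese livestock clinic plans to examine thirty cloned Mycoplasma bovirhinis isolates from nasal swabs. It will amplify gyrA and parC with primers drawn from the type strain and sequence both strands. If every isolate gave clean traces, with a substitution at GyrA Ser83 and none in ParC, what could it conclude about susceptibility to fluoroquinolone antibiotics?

The tempting conclusion, that these bacteria lack the second change associated with low susceptibility, again stretches a narrow negative over a varied population. The parC product is the unbroken viral segment, accurately read but incomplete. A mutation in a related gene is the scrap of shell, real evidence outside the search criteria. The clinic would risk rating its isolates too susceptible, and rereading the traces, unlike rereading a slide, would recover nothing.

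Most Japanese isolates examined possess just such a gene, parC′, which requires its own primers. Roughly half of those with a substitution in either homolog have it only there. The GyrA change settles little, being nearly universal among them. The clinic should therefore leave susceptibility undetermined until it has separate results for gyrA, parC and parC′. It can then predict low susceptibility where the GyrA change accompanies a Ser80 substitution in either homolog, and higher susceptibility only where every homolog present is wild type.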